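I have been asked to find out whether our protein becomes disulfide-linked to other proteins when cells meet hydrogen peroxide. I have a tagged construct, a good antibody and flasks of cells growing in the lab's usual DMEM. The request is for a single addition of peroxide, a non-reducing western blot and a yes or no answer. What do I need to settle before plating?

I need to check the glucose. At 4.5 g/L it can leave peroxide-induced complexes undetectable, probably because it supplies NADPH for removing disulfides as they form. I will grow cells in 1 g/L DMEM beforehand and add peroxide in that medium too, since moving them into buffer just for the exposure is no fix. I will pilot overnight against several days of adaptation. The evidence is limited to tagged p53 in HEK293T cells, so I will compare both media, each with untreated controls, before answering no.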